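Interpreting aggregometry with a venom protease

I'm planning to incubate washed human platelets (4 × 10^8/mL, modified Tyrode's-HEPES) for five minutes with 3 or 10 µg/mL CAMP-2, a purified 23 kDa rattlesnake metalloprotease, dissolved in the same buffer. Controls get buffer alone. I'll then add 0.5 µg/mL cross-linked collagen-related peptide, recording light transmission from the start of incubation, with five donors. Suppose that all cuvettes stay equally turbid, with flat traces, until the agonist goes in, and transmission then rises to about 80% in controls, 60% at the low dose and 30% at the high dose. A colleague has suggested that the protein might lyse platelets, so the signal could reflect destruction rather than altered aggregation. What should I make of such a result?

Consider what lysis would do to the trace. Intact platelets scatter light, so destroying them clears the suspension and raises transmission. Enough lysis to explain an effect this large would show up as an upward drift during the five minutes with CAMP-2, or as lower turbidity before the agonist went in. Your recording covers that period, and the cuvettes stay flat and equally turbid. Lysis starting only after agonist addition would also tend to raise transmission, whereas your treated samples transmit less light, and less still at the higher dose. The buffer is matched, so a vehicle effect does not explain the difference either.

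Relative to the 80% control response, 60% represents about 25% inhibition and 30% represents about 63% inhibition. Calculate these against each donor's own control and summarise them across the five donors.

Your colleague's explanation does not fit these traces. The result would mean that CAMP-2 dose-dependently inhibits platelet aggregation induced by collagen-related peptide.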